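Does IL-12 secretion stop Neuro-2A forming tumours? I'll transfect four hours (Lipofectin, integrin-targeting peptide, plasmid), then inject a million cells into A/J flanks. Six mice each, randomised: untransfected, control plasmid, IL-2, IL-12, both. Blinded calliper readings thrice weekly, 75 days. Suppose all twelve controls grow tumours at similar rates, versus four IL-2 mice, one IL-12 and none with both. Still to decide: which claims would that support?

The plasmid first has to enter the cells. Some is washed away or degraded, so the inoculum will mix producers with non-producers. Expression must then yield both IL-12 subunits as secreted p70, which can act on host cells nearby and so affect untransfected neighbours too. Division dilutes the plasmid, and secretion should fade over days to a couple of weeks. Escaping cells could grow later, but 75 days allows ample time for most to become palpable.

Cells could also be lost before injection, or lose their ability to divide because of transfection. That damage would have to be severe to prevent a million cells from establishing a tumour. Control-plasmid cells undergo the same procedure yet grow like untransfected cells, which effectively dismisses this explanation. Toxicity peculiar to the IL-12 construct remains possible but unlikely, since IL-12 acts mainly on lymphocytes. A short growth curve and p70 ELISA would confirm viability and secretion.

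Finally, tumours become counts. Against six of six plasmid controls, two-sided Fisher tests give approximately p = 0.015 for IL-12, 0.002 for the combination and 0.45 for IL-2.

The results would support the claim that IL-12 transfection, alone or with IL-2, prevents tumour formation in most mice over 75 days, most plausibly through secreted cytokine acting on the host. They would establish neither protection by IL-2 alone nor any advantage of the combination, since none versus one tumour is indistinguishable. Immune mechanism, memory and treatment of established tumours would need separate experiments.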